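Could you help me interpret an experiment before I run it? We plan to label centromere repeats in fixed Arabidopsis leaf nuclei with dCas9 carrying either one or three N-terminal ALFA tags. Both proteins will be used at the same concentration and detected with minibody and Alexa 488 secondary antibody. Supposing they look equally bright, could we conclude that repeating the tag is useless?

You would be judging a whole response curve from two points at its bottom end. When large detectors bind closely repeated sites, the first few extra sites may add nothing, possibly because the detectors obstruct one another. A flat start therefore says little about longer arrays.

Your three tags are such a cluster, and the minibody and secondary are the large detectors. Equal brightness is just what I would expect, and stopping there would cost you a roughly fivefold gain.

With this detection, ALFA-tagged dCas9 brightens almost in proportion to copy number from three tags to twelve. Three at each terminus give about two and a half times the single-tag signal, and six at each terminus double that again. Don't continue to twelve per end, which labels more weakly with more background, or count on short linkers, which add nothing measurable. Add a protein with six tags at each end to your comparison. Include Atto550-labelled tracrRNA, and compare background-subtracted green-to-red ratios in 25 to 50 nuclei per construct, inspecting absolute brightness too.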